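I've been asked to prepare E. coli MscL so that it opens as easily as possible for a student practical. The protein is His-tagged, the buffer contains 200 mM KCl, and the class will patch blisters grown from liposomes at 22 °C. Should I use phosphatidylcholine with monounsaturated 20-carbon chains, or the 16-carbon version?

I'd be choosing a conformation from bulk bilayer thickness, and bulk figures can mislead when a material is confined to a tiny patch. In nanodiscs, MscL stays closed in short DMPC but expands in long, saturated DSPC, possibly because too few lipids must cover the area that the scaffold sets. For discs I would try DSPC and screen the conformations first.

These membranes, though, are micrometers across and have no protein belt. Both lipids are fluid at 22 °C. This is the very setting that the thickness rule comes from: a thinner bilayer better matches the flattened channel and lowers the tension needed to open it.

I'll order the 16-carbon lipid, reconstitute as usual, and have the students open the channels with suction.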